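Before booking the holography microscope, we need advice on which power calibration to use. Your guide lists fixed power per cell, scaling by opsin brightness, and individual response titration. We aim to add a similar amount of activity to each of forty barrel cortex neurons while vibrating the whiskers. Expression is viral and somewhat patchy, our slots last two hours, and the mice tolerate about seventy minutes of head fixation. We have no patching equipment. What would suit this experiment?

Use individual response titration, kept coarse enough to finish in fifteen minutes, then check it during vibration. With patchy expression, fixed power gives uneven responses, and opsin brightness only loosely predicts excitability. You can titrate against calcium responses without patching.

Pick about sixty candidates, avoiding cells with filled nuclei. Test four powers, around 0.5, 0.75, 1 and 1.5 times the facility's usual power per cell, within its safe limit. Use your experimental pulse train, for example ten 10 ms pulses at 20 Hz. Stimulate six groups of ten well-separated cells in rotation, one group every three seconds. Eight repeats at each power then take about ten minutes, with eighteen seconds of rest per cell.

Choose a modest response most cells can reach, perhaps 0.3 to 0.5 ΔF/F depending on the indicator, leaving headroom for the whisker response. Interpolate each cell's power and keep the forty most reliable, dropping weak cells rather than pushing them. Then test all forty together for ten trials and adjust once, since hologram efficiency and recruited inhibition change with group size. Matching within about 30% is a reasonable aim, though equal fluorescence only approximates equal spike counts.

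Vibration can undo that match. In layer 2/3, well-driven whisker cells tend to keep their full light-evoked increment, while inhibition reduces it in the rest, usually the majority. The loss varies, so interleave ten vibration-only and ten combined trials and subtract. Group cells by whisker responsiveness on separate trials, and raise power only for groups falling short.

Budget ten minutes for finding the field, fifteen for calibration, five for the vibration check, thirty for the experiment and five for a final check, leaving five spare. Do the alignment and power measurements before the mouse goes on. If the interaction with touch is itself your question, calibrate with the vibration off, then freeze the powers, or you could tune it away.

Before booking, confirm that the system supports per-target weighting and has enough power for forty cells at once. Choose fields and test your analysis script beforehand, as that is where the minutes tend to go. If titration overruns, use fixed power and keep the cells that respond similarly. Brightness scaling is worthwhile mainly as a starting guess, or if pilot data show it predicts responses well in your preparation.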